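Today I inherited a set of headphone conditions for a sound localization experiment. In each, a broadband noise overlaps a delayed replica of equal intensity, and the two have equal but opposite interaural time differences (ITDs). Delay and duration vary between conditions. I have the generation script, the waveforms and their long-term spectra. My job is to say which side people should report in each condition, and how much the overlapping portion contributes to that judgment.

I could note that long-term phase is neutral and let the level difference at 500–750 Hz choose the side. But that band can strongly favor the lag while people hear the lead.

My first task is to see whether level differences agree across all frequencies. With delay D and ITD magnitude T, the ear on the leading side has gain 2|cos(πf(D+T))|, and the other has 2|cos(πf(D−T))|. Where D equals T, the lag-side ear is never weaker, so I predict the lag. Where longer delays make the differences alternate, they seem largely to cancel, so I predict the lead. For T = 0.25 ms, I expect that switch by 0.5 ms.

Next I need the timing bias that averaging hides. Within a cochlear band, rising envelopes tend to carry the lead's ITD and falling envelopes the lag's.

1. I will sum the sounds at each ear and apply gammatone filters from 0.2 to 1.5 kHz.
2. I will extract Hilbert envelopes and phases, dividing the interaural phase difference by 2πf for instantaneous ITD.
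3. For each band and ear, I will subtract the envelope derivative's overlap mean and divide by its overlap standard deviation, giving z.
4. I will calculate 1/(1+exp(−z)) and multiply the left and right weights.
5. I will build weighted ITD histograms over the whole stimulus, average across bands and about 100 tokens, and inspect their shift and skew.

The unweighted overlap histogram should sit near zero, and weighting should leave it unmoved for independent noises. Listeners should hear independent noises too, because subtracting those responses from identical-noise responses estimates the overlap's contribution. I expect it to increase with duration and vanish by delays around 16 ms. I will permit two-image reports, which are common beyond roughly 4 ms.

Emphasis on rises remains a plausible explanation, and the behavioral support is narrow. I will pilot ITDs other than 0.25 ms and delays near the reversal, calibrate any angles, and avoid extending these predictions to clicks or narrowband sounds.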